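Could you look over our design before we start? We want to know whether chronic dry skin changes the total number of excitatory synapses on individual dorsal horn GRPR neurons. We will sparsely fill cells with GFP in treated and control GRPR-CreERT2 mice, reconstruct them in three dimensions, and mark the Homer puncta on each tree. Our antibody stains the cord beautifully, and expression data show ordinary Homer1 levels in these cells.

Add Cre-dependent PSD95-tagRFP to both groups and count that instead. Many excitatory synapses on GRPR neurons have scarcely any detectable Homer, even with good surrounding staining and undiminished Homer1 mRNA. Your totals would be low, and you could not assume an equal shortfall in both groups. A change in staining could pass for a change in number.

Start with about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP and 2.6 × 10⁸ of AAV8-CAG-flex-GFP in each 300 nl injection. Deliver it to lumbar cord, 400 µm from the midline and 300 µm down, at 30–40 nl/min. Pilot sparser labelling until you can follow single trees. Give tamoxifen on day four or five, and perfuse with 4% formaldehyde near day 18.

Cut 60 µm sections and immunostain for GFP and glutamatergic boutons, leaving the red channel free. Include Homer in some sections from each group. Collect stacks at 0.3–0.5 µm intervals through a 63×/1.4 lens, with Airyscan if available.

Reconstruct only cells expressing both constructs. A green cell with Homer but no tagRFP probably missed that vector and must not be scored as zero. With treatment and bouton channel concealed, mark every red punctum in spines and shafts, following the tree into adjacent sections as needed. Grid sampling of tangled dendrites yields population fractions and cannot supply your totals. Then uncover the boutons and confirm that the puncta face them.

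Check that most spines contain a punctum, and calculate the proportion of tagged sites without Homer in each group. Finally, compare spine density with fill-only mice under both conditions, since overexpressed PSD95 can alter synapse size and number. Report tagged puncta per cell, because the tag has not been shown to capture every synapse.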